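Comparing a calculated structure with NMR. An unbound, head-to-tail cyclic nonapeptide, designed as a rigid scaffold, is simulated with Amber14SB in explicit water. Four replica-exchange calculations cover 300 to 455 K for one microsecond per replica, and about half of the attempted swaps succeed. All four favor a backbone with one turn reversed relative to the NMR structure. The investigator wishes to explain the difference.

Neither reproducibility nor frequent swaps establishes equilibrium. Reversing the turn may require coupled ψ flips that remain rare at 455 K, trapping all four calculations alike. Inspect those torsions over time, then make three separate changes: extend the ladder until crossings recur, switch samplers, and substitute Amber96 ψ terms. Depletion at 300 K under the hotter ladder implicates trapping, whereas persistence despite two-way crossings implicates the model. To predict the structure, pool equal frame counts across force fields and samplers and select the largest cluster, since spurious basins usually vary between protocols.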